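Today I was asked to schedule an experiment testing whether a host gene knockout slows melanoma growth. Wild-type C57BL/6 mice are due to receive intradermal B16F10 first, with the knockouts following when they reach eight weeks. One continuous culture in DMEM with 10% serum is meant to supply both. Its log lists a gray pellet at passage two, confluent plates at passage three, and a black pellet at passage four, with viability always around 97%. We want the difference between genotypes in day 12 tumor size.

Equally viable B16F10 batches can differ in their ability to make tumors. Cells that have been crowded and pellet black generally do worse than those that pellet gray or white. Our culture has already made that shift, and further drift between injection dates could look like protection by the knockout.

I cannot correct for this afterward, because the evidence comes from a single laboratory and supplies no transferable effect size. The change might be reversible, but I will not stake the comparison on that.

I will retire this culture and give each injection date its own thaw from one frozen lot. Each will be split first at 50–60% confluence, held below 80% thereafter, and used at the same passage, between three and five. At every spin I will record the color, replacing any culture that turns black. Viability of at least 95% remains an additional requirement.

I will also inject age-matched wild-type mice alongside the knockouts from the same suspension. Over 90% of those controls should have tumors larger than 2 mm on day 4, which checks the batch independently of the knockout.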